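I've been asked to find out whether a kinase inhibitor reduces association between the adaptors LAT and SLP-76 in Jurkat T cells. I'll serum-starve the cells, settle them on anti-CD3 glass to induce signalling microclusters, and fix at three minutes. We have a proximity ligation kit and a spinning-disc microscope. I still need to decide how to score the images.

So the stimulus will squeeze many molecules into places about as small as the microscope can distinguish. When individuals are packed that tightly, an instrument sees the pack, and reports too few objects with too much in each. I remember that magnetic beads carrying RNA can stick together in water, so that a sizing instrument treats several beads as one large particle.

My amplification products might be read the same way, with a whole microcluster giving one spot. Activation would look weak, and an inhibitor that halved each cluster's contents might look useless.

For these adaptors that's only a suspicion. With STIM1 and Orai1, stimulation can make ligation spots larger while the count stays put, but other labs get more spots, and merging hasn't been tested. Still, I can't assume that matching counts mean matching association.

I'll start with activated cells, cells on non-activating glass and single-antibody controls, all amplified together. I'll image the contact plane without saturation, set one threshold that retains resting spots, and skip watershed and circularity filters. Then I'll compare count, mean area and integrated intensity over independent repeats, and write down the most consistent indicator of activation as my primary readout before adding any inhibitor.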